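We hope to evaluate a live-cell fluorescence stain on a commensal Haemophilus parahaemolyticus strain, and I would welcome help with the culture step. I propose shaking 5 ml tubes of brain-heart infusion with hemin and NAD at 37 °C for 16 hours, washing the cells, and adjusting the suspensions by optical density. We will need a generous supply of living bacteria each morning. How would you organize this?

Choose your starting pH by plate counts at 16 hours, and include pH 9.0 alongside pH 7.5. A relative of your organism, H. influenzae Rd KW20, acidifies this medium overnight and gives about a fourfold higher viable count at 18 hours from the more alkaline start. The additional base likely keeps cells alive by neutralizing their acidic products. Your strain may respond similarly. Optical density registers dead bacteria too, so it cannot make this choice for you.

Set two lots of cooled, autoclaved broth to the target values with 1 M NaOH and filter them to sterilize. Because NAD deteriorates under alkaline conditions, add it at 2 µg/ml, with hemin at 10 µg/ml, right before the cells. Add no ornithine.

Seed each pair equally from one log-phase culture, and run pairs on three separate days. Record pH and colony counts as stationary phase begins and again at harvest, then stain washed cells from both.

Use pH 9.0 if it repeatedly delivers more live cells without upsetting the staining. Failing that, use pH 7.5, bringing the harvest forward if counts sink overnight.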